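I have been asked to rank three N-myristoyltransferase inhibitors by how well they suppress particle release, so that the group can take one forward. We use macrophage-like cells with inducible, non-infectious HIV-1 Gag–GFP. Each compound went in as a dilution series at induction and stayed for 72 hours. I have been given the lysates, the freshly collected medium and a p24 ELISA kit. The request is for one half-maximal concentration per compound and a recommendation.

The ranking depends on what I put on the vertical axis, and p24 in whole medium will not do. The ELISA counts soluble Gag along with particles. Without myristate, Gag fails to assemble but can apparently still leave the cell, so total p24 may roughly triple while particles become undetectable. I could end up putting the best inhibitor last. My curves need to come from pelleted Gag.

First, I need usable doses. In parallel wells, I will check which concentrations reduce incorporation of a clickable myristate analog without lowering viability, because dying cells also spill Gag. A doubling of dose can be enough to cause toxicity.

Next, I will clear the medium at 3,000 g for 10 minutes and save an aliquot for ELISA, labeled "total supernatant p24". The remainder goes through 20% sucrose at about 120,000 g for one hour at 4°C. I will blot equal proportions of every pellet, along with the lysates, within the linear range of detection.

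Then I will divide treated by matched vehicle for total, pelleted and cellular Gag. Only the pellet ratio gets fitted for the ranking. If it falls while cellular Gag holds steady and total p24 climbs, I will read that as blocked assembly with soluble release. If cellular Gag drops too, reduced supply may explain part of the apparent potency.

Blank lanes need checking. Spiking treated medium with vehicle medium should restore the band, and adding 1% NP-40 before the spin will test whether pelleting depends on membranes. Proteasome inhibition will test for degradation, and imaging should show fewer Gag clusters colocalizing with CD81.

The threefold estimate rests on one engineered line, and soluble release is an inference, so I will also assay the layer above the cushion. My recommendation will be the compound that best lowers pelleted Gag at tolerated doses.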